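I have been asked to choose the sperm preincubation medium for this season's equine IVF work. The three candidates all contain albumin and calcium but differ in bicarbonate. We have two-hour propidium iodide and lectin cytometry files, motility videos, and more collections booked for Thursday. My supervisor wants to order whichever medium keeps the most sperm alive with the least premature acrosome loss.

Before ranking anything, I need to know which sperm those files represent. In these media, swimmers stick together by their heads and get gated out, leaving disproportionately dead singles. The best medium could look worst, with viability 20–30 points too low and exaggerated acrosome loss.

I'll subtract total motility from percent membrane-intact for each candidate. Swimming sperm should have intact membranes, so a deficit beyond about four points sends me to the videos to look for clumps.

If they are there, the order must wait for Thursday. I'll score motility separately, label with fixable viability dye for 30 minutes, and fix in 2% paraformaldehyde. That preserves the live/dead record through the damaging dispersal steps: washing, 10 minutes in 1% Triton X-100, washing again, and resuspending in Accumax. After 10 minutes with FITC-PSA, I'll add more Accumax and acquire, counting PSA-dim cells as reacted.

Support for this preparation comes from few stallions, so I'll repeat the subtraction on ours. I'll recommend a medium once integrity roughly matches or exceeds motility.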